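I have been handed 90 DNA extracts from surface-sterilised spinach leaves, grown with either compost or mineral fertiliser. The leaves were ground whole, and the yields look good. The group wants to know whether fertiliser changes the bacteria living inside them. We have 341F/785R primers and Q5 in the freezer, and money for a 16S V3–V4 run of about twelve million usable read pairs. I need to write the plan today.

I should use a reverse primer whose last base mismatches spinach chloroplast, ordered with a phosphorothioate bond between its last two bases. Standard primers amplify both plant organelles, so I would mostly be sequencing spinach. One terminal mismatch hinders extension and can almost remove chloroplast reads without a blocker.

The bond matters because Q5 proofreads. I expect it to trim an unprotected mismatch and then copy chloroplast as usual. Non-proofreading Taq is my alternative. Labs disagree somewhat, and unprotected primers can occasionally work for unknown reasons, so I will test my own combination.

1. I will align the primers to spinach chloroplast and mitochondrial small-subunit genes, then end the reverse primer on a base conserved in bacteria but different in chloroplast. Mitochondria will keep amplifying unless they also mismatch there.

2. I will check database coverage, allowing no mismatches in the last five bases. I may lose nearly all Cyanobacteria and some Chloroflexi, Planctomycetes and Synergistetes. If those matter, or spinach offers no suitable base, I need another approach.

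3. I will start with one PCR using adapter-bearing primers, followed by gel purification. The starting programme is 30 cycles of 98°C for 30 seconds, 58°C for 30 seconds and 65°C for one minute. Those are NEBNext conditions, so I must adjust them for my enzyme.

4. I will sequence a few extracts with both standard and modified primers, counting bacterial, chloroplast and mitochondrial reads separately and verifying organelles against spinach references. If chloroplast persists, I will recheck the mismatch, bond and enzyme.

5. I will calculate samples per run as N = R × f / (D × s), using usable pairs R, the lowest pilot bacterial fraction f, target depth D and pooling margin s.

The provisional 30–90% bacterial yield after confirmed suppression applies to grapevine galls, and healthy leaves may give much less. If mitochondria limit depth, I will consider blocking them.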